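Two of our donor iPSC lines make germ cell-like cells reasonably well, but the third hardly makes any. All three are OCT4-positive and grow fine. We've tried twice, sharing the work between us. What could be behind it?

Most likely the third line responds differently to induction, which is common and wouldn't show in OCT4 staining. I'd consider these in order:

1. It needs different signalling. Try half and double your BMP4 or, if you use activin/CHIR pre-induction, compare 24, 42 and 60 hours first.
2. Its starting state or handling differs. Match confluence and attached density, and have one person run all three together. If you use a Geltrex overlay without BMP4, check everyone adds it about 2 hours after seeding, since waiting overnight favours epiblast-like or amniotic cysts instead.
3. The clone is abnormal. Test for mycoplasma and copy number changes, including 20q11.21, and thaw an earlier vial.

Stain for SOX17 and TFAP2C two days into induction. Few double-positive cells means specification failed, while plenty points to later loss or a poor sorting marker. If one optimisation round doesn't help, try another clone before blaming the donor.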